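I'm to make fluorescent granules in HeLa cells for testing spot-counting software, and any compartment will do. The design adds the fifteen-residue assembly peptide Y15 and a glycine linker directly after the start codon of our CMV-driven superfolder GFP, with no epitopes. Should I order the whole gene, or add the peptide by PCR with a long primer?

These granules tend to be nuclear, which would bother many users, but location is irrelevant here. More interesting is that a short functional peptide sits at a chain end, and such modules can be sensitive to placement. Y15 assembles weakly as the very last part of this GFP, for unknown reasons, and a trailing HA epitope restores it. An epitope-free design might therefore leave me few spots.

That failure needs the tag at the extreme C-terminus, though. Mine has a linker and a whole protein after it, which is the standard working layout. The cargo also gives visible puncta, probably helped by its weak dimerization.

Nothing needs redesigning, so I'll take the cheaper PCR route and build start, Y15, linker, GFP, stop, as drawn.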